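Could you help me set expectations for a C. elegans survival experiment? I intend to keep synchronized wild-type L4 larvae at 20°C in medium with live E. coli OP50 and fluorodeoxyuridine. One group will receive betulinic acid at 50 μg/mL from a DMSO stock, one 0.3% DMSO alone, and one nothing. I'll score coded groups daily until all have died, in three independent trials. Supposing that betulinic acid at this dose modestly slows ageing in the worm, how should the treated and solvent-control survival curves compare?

Imagine we finish with a misleading result, even though the untreated and solvent curves both look normal. Those controls tell us about the worms and the DMSO, so we should look at what happens only in the betulinic acid group.

Delivery is the first candidate. Our dose is roughly 110 μM of a very hydrophobic compound, and some may precipitate on dilution. To erase the effect, exposure would have to fall below the active level. But we are supposing that this dose works, and worms can ingest fine particles and compound bound to bacteria as well as dissolved material. Uneven dosing is more likely to vary the size of the benefit than to remove it. We should mix consistently and make the treated group's final DMSO 0.3% too.

The live food is the second candidate. A compound that suppresses OP50 can lengthen life by reducing infection or food supply, and neither control would reveal that. It would take appreciable antibacterial activity, though, and bulky triterpenes like this generally do little to E. coli, whose outer membrane excludes them well. That is unlikely to dominate here.

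Finally, fluorodeoxyuridine can modify some longevity effects. All groups receive it from L4, and we have no particular reason to think it would cancel this one.

We should therefore expect the treated curve to lie modestly to the right of the solvent curve. Both will stay near 100% early on, separate as deaths accumulate, and reach zero with the treated group probably a little later. As a rough illustration, a 10% gain on a control mean of 18 to 20 days is about two days. The direction should generally repeat across trials, although a small effect may miss significance in one. The solvent and untreated curves should lie close together, with the solvent group serving as our main comparator.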